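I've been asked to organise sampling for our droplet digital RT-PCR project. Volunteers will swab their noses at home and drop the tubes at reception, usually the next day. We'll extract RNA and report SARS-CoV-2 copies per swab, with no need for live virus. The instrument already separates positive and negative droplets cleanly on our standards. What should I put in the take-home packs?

I should send tubes already holding proteinase K, at 0.4 mg/mL in 1 mL of nuclease-free water. Droplets can't count targets that nasal RNases destroyed overnight, and adding enzyme here won't restore them. The diluted protease lasts about a fortnight at room temperature, and swab RNA should hold for three days. I can also heat everything still capped, for half an hour at 37°C and another at 75°C. Supporting data are sparse, so I'll check recovery against paired swabs in RNA stabilizer and assume tubes are infectious until our heating is validated.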